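## Grid domains can vanish in visual space

Standard topographic ICA trained on natural images forms orientation domains on its grid, yet its orientations are scrambled when units are plotted at their receptive-field centers. Similarly oriented units are usually spread even more evenly than random points. Judging the grid alone hides this and risks overstating the resemblance to primate V1.

The likely explanation, only partly tested, is that the model is retinotopic only locally, so distant domains with different orientations cover the same image location. However, local scatter and sparse sampling might erase domains by themselves, and ICA's decorrelation might push similar filters apart. V1's smooth retinotopy should preserve its domains in visual space, but that isn't established, so scrambling alone cannot reject a model.

## Plot orientation at receptive-field centers

1. Fit a Gabor function to each filter. A workable cutoff excludes fits with normalized mean absolute error above 12.5%.
2. Plot each unit at its fitted center, colored cyclically by orientation modulo 180°, without smoothing.
3. Beside it, show the grid colored by orientation and by center position. Look for positions that repeat in distant grid regions.

For a workable summary, split units into 4, 5 and then 6 equal orientation classes. Histogram each class's centers in B equal spatial bins, about one per center. Compute the divergence from a lattice, Σ p log(pB), where p is each occupied bin's fraction of centers. Compare it with 10,000 equally sized, uniformly random sets in the same region. The lowest 5% indicates unusually even spacing. High values are inconclusive, and this test's power to detect domains isn't established.

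## Check whether domains survive

Compare orientation similarity among visual-space neighbors with repeated shuffles of orientations among fixed centers. Repeat on synthetic domains with matching unit density and V1-like size and scatter.

If the synthetic map doesn't clearly beat its shuffles, withhold judgment. Otherwise, comparable clustering in the model means its domains survive, while much weaker clustering means you shouldn't treat its grid as cortex. This detects scrambling without identifying its cause.

## When the grid is enough

Scrambling persists across patches 16–50 pixels wide, a roughly tenfold range of visual angles, several nonlinearities and pooling from 5×5 to 11×11, with no known exception. It isn't established beyond one image database, in other topographic models or with imposed retinotopy.

The grid remains appropriate for asking which units share energy correlations or pooling. It also suffices given verified smooth global retinotopy, many units per domain and little scatter relative to domain size. Otherwise, plot visual space first, and compare domain spacing and pinwheels with V1 if the domains survive.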